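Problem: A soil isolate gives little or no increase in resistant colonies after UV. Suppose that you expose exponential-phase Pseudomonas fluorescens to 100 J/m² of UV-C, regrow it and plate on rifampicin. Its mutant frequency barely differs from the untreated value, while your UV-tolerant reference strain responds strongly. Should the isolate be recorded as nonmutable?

In growing P. fluorescens, 100 J/m² can mask mutagenesis that is obvious at 5 J/m², even when tolerant references respond. Split three or more independent cultures across 0, 5 and 100 J/m², including controls with and without Pol V. Measure immediate survival, regrow, and compare resistant-to-viable ratios with the untreated ratio.

If the controls fail, repair the assay. If they work and neither dose induces the isolate, try a broader range. If 5 J/m² gives a clear rise, record the isolate as UV-mutable, and leave its Pol V status to a gene search.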